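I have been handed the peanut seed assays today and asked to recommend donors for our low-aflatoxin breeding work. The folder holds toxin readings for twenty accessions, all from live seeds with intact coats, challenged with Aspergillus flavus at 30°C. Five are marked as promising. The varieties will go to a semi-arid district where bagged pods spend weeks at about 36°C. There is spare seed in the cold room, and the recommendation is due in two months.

These readings tell me who resists at 30°C, but the bags are six degrees hotter. In maize, kernel resistance can disappear by 35°C while the fungus keeps making toxin. That evidence is narrow and may not carry over to peanut, so I need to check directly before naming donors.

I will retest the five concurrently at 30°C and 36°C, holding moisture, duration and the local isolate constant, with three replicates in each of two runs. Both temperatures get resistant and susceptible checks and killed seeds. I will count spores too, since toxin will not reliably predict them.

The checks should separate at 30°C. If they converge at 36°C, I keep the run. A rise in toxin confined to living seeds would point to weakened defences, whereas little toxin in killed seeds would suggest an inhibited fungus.

After fitting log toxin to accession, temperature and their interaction, I will favour the lowest worst-temperature means. If none holds up, I will request new accessions. Any that do still need wounded-seed and field tests.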